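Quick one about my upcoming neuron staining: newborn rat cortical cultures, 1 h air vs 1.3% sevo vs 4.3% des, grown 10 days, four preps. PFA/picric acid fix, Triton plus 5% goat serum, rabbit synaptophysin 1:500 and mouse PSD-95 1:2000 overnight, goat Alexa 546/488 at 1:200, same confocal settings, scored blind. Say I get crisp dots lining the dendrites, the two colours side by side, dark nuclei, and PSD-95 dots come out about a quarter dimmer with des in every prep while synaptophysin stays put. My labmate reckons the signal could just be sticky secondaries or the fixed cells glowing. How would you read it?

The pattern tells you a lot about your labmate's suggestion. Fixation glow is usually diffuse, strongest in cell bodies, or concentrated in granules that appear in both channels at the same spot. Sticky secondaries tend to give haze, stained somata or scattered aggregates. Neither readily produces crisp dots along dendrites with two colours sitting side by side, which is what presynaptic vesicle clusters facing postsynaptic densities should look like. Dark nuclei also argue against general sticking.

For background to explain the difference, it would have to supply at least a quarter of the control PSD-95 dot intensity, then largely vanish after desflurane in all four preps while leaving the other channel unchanged. That is very unlikely with matched staining and imaging. A constant background would actually make the percentage drop look slightly smaller than it is. A no-primary coverslip is a cheap way to show your labmate the floor, but your reading doesn't hinge on it.

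I would read this as real synaptic staining, with about 25% less PSD-95 immunoreactivity per punctum after desflurane and no detectable change in synaptophysin. The likeliest explanation is less PSD-95 at each postsynaptic site. Dimmer dots don't by themselves mean fewer synapses or weaker transmission, so report density separately from intensity, bearing in mind that a fixed threshold can miss the dimmest dots.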